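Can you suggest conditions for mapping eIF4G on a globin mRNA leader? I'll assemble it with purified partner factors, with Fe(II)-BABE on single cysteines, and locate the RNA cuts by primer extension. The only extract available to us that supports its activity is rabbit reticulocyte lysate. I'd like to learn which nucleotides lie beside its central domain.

A quick map in that lysate could make real contacts look absent, because its catalase consumes the peroxide needed for cleavage. Dilute nuclear extract is worth comparing for a splicing regulator such as PTB, but reticulocyte lysate cannot substitute for it.

Bind your active conjugates in buffer, then cleave for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Divide normalized bands by a mock-conjugated, cysteine-free control, and verify the cuts with binding mutants. Go ahead with purified factors.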